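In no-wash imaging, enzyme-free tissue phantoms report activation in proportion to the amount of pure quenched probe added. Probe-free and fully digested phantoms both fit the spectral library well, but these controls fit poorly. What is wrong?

Your library is probably missing the intact probe's spectrum. Quenched probe still emits weakly, and without washing, the fit assigns that light to cleaved dye. The probe-free and fully digested phantoms fit because neither contains intact probe.

Measure intact probe in the same matrix, subtract the blank, and add it as a component in a nonnegative fit. The residuals should flatten and false activation should fall toward zero. Validate with known intact and cleaved mixtures at several total concentrations. Free dye contamination is less likely, since it should fit the cleaved spectrum well.

If the spectrum changes with concentration, dilute to reduce aggregation or reabsorption. If the two forms overlap too much to separate reliably, subtract a concentration-matched enzyme-free control or measure the rate of increase.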